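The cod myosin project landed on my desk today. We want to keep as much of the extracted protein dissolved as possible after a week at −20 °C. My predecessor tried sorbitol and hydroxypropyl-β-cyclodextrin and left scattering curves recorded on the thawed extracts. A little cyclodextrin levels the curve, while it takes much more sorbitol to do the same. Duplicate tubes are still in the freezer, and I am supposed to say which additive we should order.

First I will thaw and centrifuge the duplicates. The fraction lost is 1 − A/A₀, comparing supernatant protein absorbance, A, with that of matched, never-frozen extract, A₀. I will order whichever additive brings that loss to zero, extending doses to tens or hundreds of millimolar if necessary.

The curves cannot settle this, because myosin that clumped in the freezer gives a level signal once the clumps stop enlarging. A little cyclodextrin might save much of it or almost none, and sorbitol could still win when I measure what stays dissolved.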